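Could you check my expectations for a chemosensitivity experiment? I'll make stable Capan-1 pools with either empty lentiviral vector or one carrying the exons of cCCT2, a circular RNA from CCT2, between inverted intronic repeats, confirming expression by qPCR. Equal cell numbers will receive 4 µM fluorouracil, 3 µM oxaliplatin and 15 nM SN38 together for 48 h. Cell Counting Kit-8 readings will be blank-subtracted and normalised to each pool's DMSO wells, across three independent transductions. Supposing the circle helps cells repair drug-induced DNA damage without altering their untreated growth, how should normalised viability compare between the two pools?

Better repair should leave more metabolically active cells after this combination, since oxaliplatin forms DNA adducts, SN38 causes replication-associated breaks and fluorouracil adds replication stress. With untreated growth equal, normalising to each pool's DMSO wells preserves that advantage.

One possible concern is the assay window. Capan-1 is BRCA2-deficient and sensitive to DNA damage, so overwhelming killing could hide protection, while its slow growth could delay the effect. To erase the difference, though, both pools would have to be almost entirely dead or almost unaffected. These moderate doses over 48 hours are more likely to give partial inhibition, although the gap may be smaller than in a longer survival assay.

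The construct can also make linear RNA, so qPCR within the exons could overstate circle production. Inverted intronic repeats are an established way to drive circularisation, making outright failure unlikely, and primers across the back-splice junction will ensure that your confirmation measures the circle.

On your supposition, the cCCT2 pools should show higher normalised viability than the empty-vector pools, with both probably below their own DMSO values. That would indicate reduced sensitivity to the combination, although CCK-8 alone would not identify repair as the cause.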